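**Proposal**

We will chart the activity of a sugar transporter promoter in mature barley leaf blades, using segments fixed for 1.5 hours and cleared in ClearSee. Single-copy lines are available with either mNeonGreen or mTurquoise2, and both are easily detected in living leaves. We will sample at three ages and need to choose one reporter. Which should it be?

**Review**

One might fear that expression is too weak, but both reporters are readily seen in life.

My concern is the aggressive step between harvest and imaging. Such steps can spare one molecule and deplete another, which then seems naturally scarce. Enzymes used warm to lift macrophages from a dish reduce staining of a surface marker, probably by cleaving it. Clearing could likewise dim your reporter and shrink the apparent expression domain.

Which protein survives has to be learned by experience. In rice blades, mTurquoise2 withstands ClearSee after 1.5 hours of fixation, whereas mNeonGreen is inadequately preserved even with scraping or overnight fixation. I recommend mTurquoise2, fixed in 4% formaldehyde under cycled vacuum. Since barley may differ, first compare live scraped, freshly fixed and cleared pieces of one leaf at matched settings and depth. If shallow cells fade, try scraping and longer fixation before sampling.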